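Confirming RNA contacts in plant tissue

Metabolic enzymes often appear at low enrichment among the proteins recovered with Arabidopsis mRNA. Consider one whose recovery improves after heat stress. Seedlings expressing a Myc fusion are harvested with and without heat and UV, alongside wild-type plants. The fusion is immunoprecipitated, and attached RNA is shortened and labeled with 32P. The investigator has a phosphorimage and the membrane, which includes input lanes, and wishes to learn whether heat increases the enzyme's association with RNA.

Measuring label only at the predicted mass assumes that all copies of the enzyme behave alike. Binding may instead be concentrated in a sparse form with quite different mobility, which is easily mistaken for contamination.

The membrane is therefore probed for Myc, and every radioactive band is aligned with short and long exposures. A valid match has UV-dependent label and lacks both signals in wild type. Each species then receives a separate score:

Score = (band radioactivity − background) / unsaturated Myc signal of that band.

If a minor form explains the heat response, its abundance and radioactivity should rise together. Such forms are sparsely documented, however, and plant extracts are rich in proteases. Fragments produced after grinding appear in unirradiated samples too, so that control cannot show that a form existed in the seedling. Before a subpopulation is reported, especially one below the main band, cleavage must be excluded through a lysate time course, an inhibitor comparison or tagging at the other terminus.

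Finally, scores reflect how readily RNA accepts the label. A dominant band with no radioactivity may therefore still bind RNA.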